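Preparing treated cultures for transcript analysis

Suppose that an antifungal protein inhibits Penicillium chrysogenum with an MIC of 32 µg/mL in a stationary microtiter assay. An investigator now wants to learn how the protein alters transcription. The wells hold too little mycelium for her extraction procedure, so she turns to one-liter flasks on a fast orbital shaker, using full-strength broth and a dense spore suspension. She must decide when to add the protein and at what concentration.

The biological question determines the timing. For the acute response, she should grow the mycelium first, then expose it for one to three hours, starting with about MIC/4. Transcription can change without visible damage. For growth under continuous exposure, she must dose at inoculation. The two designs can move the same gene in opposite directions.

Dosing at inoculation requires a fresh titration. Even an apparently mild 1 µg/mL might yield nothing, because shaken cultures can fail near MIC/60 and reach only about a twentieth of normal mass near MIC/130. Rich broth and plentiful spores offer no assurance. These proportions have a narrow basis, one protein acting on one fungus, and serve only to guide the search.

She should test twofold dilutions from 2 to about 0.03 µg/mL, with an untreated control, keeping every final culture condition. After extending the range as needed, she selects a reproducibly inhibitory dose that leaves a weighable harvest. Required mass divided by that yield, rounded up, gives the flasks per replicate.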